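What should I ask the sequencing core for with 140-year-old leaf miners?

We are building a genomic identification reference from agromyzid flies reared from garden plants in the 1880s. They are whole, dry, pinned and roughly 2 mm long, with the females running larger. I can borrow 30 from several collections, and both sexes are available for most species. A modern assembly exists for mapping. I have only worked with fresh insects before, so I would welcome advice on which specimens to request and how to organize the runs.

Ask mainly for males, and expect the females to need most of the rescue work. With fresh insects, a bigger body means more DNA. With tiny ones dried on pins, how well the DNA lasted seems to be the stronger influence, and larger individuals may have decayed further before they dried out. Male Drosophila weighing just 1 mg can produce good genomes at the age of your material.

**Selection.** Use males wherever sex is immaterial, but include some females from the same series for comparison. If you need X-linked markers, an XY male gives one copy at half coverage.

**Budget.** Multiply the number of each sex by its likely weak fraction and add the products. Try 10% for males and 33–50% for females. With 20 males and 10 females, that is five to seven weak libraries, so about two thirds of your reserve belongs to the females.

**Extraction.** Give each intact fly two hours at 56°C in lysis buffer containing proteinase K, with the shaker off. Inserts of roughly 50 bp mean that 2 × 50 bp reads will do.

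**Pilot.** Buy a small run first. Reassign reads according to how long the inserts are, how much maps and how much is duplicated.

**Rescue.** After deep sequencing, mark genomes that miss either 10× depth or 80% breadth. Add reads where the library still has new molecules to offer. Those that remain poor are usually usable if you record only the majority base, as one allele per position.

**Validation.** If the X is identified in your assembly, its depth relative to autosomes should be near 0.5 in males and 1 in females. An excess of A/T among variants private to one specimen, relative to modern material, points to deamination. Keep those out of anything that relies on rare alleles, including diagnostic markers.

This advice rests on limited fruit fly evidence, with mixed results elsewhere, so leaf miners could differ. Use the pilot to compare autosomal quality by sex within each collection, where age and handling are alike.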